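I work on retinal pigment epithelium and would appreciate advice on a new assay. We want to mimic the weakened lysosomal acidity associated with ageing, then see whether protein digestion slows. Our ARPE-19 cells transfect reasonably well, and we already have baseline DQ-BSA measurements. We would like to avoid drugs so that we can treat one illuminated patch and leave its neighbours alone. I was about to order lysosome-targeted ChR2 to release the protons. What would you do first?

I would order mCherry-tagged lysosomal NpHR3.0 instead. This chloride pump raises lysosomal pH without inhibitors. ChR2 looks suitable because it passes protons, but with V-ATPase running it lowers pH and increases DQ-BSA degradation. You would have to block V-ATPase to get alkalinisation, defeating your purpose.

Those directions are established only in HEK293T cells, so start by checking yours. Coexpress lysosomal pHluorin, take a baseline with dim 488 nm illumination, and stimulate at 594 nm. Plot F/F0, meaning background-subtracted signal over its value before stimulation. You want a steady rise across one to three minutes. Reduce the power to the minimum that works, and make sure cells with only tag and reporter show no change under the same light. If the direction is unexpected, see whether bafilomycin A1 reverses it.

Then measure DQ-BSA in parallel dishes, expecting less degradation. For extended stimulation, try 80 ms yellow pulses at 5 Hz and about 2 mW/cm², checking cell health and whether the pH shift persists. Remember that chloride and voltage changes could also influence digestion.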